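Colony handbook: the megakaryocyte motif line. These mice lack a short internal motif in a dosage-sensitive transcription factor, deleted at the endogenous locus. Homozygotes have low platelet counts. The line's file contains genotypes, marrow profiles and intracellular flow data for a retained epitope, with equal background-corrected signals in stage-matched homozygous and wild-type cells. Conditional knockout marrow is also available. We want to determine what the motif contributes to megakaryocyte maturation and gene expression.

Compare homozygotes with wild-type littermates as usual. That design misleads when a deletion raises the factor's abundance, sometimes two- to threefold, and the surplus masks part of the defect. Such lines need deletion-over-null animals to bring protein nearer normal. Here the staining already shows normal protein in homozygotes, so that cross is unnecessary.

1. Intercross heterozygous carriers. Expect one quarter homozygotes and one quarter wild type, which provides controls with a shared background and environment.

2. File the existing protein measurement with the analysis. Express it as R = (mutant − null)/(wild type − null), using geometric mean fluorescence. Equal corrected signals give an R of one, which justifies the design. A single mutant copy could undershoot and add a shortage of protein to the loss of the motif.

3. Collect blood and marrow from animals matched for age and sex. Count platelets and profile megakaryocyte maturation, handling both genotypes together so that processing differences do not resemble genetic effects.

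4. Sort equivalent developmental stages using markers that the factor does not regulate. Otherwise, a change in a marker could put different cell types into the same gate.

5. Prepare RNA-seq libraries from individual animals and compare homozygotes with wild type. Because abundance is matched, interpret the differences as consequences of losing the motif at normal dosage.

6. Compare global expression profiles with those of the conditional knockout before stating any result as a fraction of complete loss. Knockout cells may stop developing earlier, which would enlarge the denominator. List genes changed only in the knockout separately, since either stage or retained function could explain them.

7. Repeat the protein measurement whenever a new allele is made. Normal abundance in this line does not predict what another deletion in the same gene will do.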